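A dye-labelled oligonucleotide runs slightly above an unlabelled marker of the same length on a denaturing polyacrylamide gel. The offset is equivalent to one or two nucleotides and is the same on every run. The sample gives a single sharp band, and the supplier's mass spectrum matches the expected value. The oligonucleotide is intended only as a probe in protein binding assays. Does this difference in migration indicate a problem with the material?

No, this is normal, and you can use the oligonucleotide as it is. The dye and its linker add bulk and can change the net charge, so a labelled strand usually runs a little more slowly than an unlabelled one of the same length. An offset of one or two nucleotides is typical, although it varies with the dye, the strand length and the gel percentage. Base composition also affects mobility, as does a terminal phosphate on the marker.

Your other observations settle the matter. An extra nucleotide would add about 300 Da and be obvious in the mass spectrum, while significant degradation or truncation would give additional bands or a smear. There is no reason to repurify or reorder. Simply note the offset, and use the labelled strand itself as the reference on future gels.

For the binding assays, about 1 to 10 nM probe is a reasonable starting point for gel shifts or fluorescence anisotropy. Keep it well below the expected dissociation constant if your signal allows, or fit with the quadratic binding equation if it does not. If you need a duplex, add a 10 to 20% excess of the unlabelled complement in buffer containing 50 to 100 mM salt, heat to 90 °C for a few minutes and cool slowly. A native gel will confirm that the labelled strand is fully annealed.

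As with any fluorescent probe, it is worth including one competition experiment with the unlabelled version. Displacement at the expected concentrations shows that the protein is recognising the nucleic acid with little contribution from the dye.

Store the stock in small aliquots at −20 °C, protected from light, and make dilute working solutions fresh in low-binding tubes. Leave tracking dyes out of the sample lanes in gel shifts, since bromophenol blue and xylene cyanol can interfere with fluorescence scans, and run them in a spare lane instead.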